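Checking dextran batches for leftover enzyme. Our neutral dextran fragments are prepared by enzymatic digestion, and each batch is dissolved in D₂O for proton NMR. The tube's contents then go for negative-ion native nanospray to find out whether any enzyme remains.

1. Also dissolve some of the batch in H₂O, because D₂O can hide protein, apparently through sodium adduction, while neutral polysaccharide looks normal.
2. Run both solutions in both polarities at equal concentration and tip size. Protein loss mainly in negative-mode D₂O implicates the solvent.
3. If D₂O is unavoidable, use 1 µm tips, ammonium acetate or in-source activation, since each regains some signal.
4. Confirm that spiked enzyme is detectable before passing a batch, because this behaviour has been characterised for few proteins.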